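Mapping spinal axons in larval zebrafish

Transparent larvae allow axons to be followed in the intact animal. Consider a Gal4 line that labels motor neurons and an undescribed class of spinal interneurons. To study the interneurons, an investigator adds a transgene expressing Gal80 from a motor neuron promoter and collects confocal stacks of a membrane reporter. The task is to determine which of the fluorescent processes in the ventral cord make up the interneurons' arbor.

The promoter only predicts where repression will occur. In flies, whole groups can stay labeled despite expressing the gene whose promoter drives Gal80, so check this fish line directly. Keep motor neurons as candidates until counterstaining shows that their somata lack the reporter. Otherwise, their processes may be credited to the interneurons. If they remain labeled, trace their known arbors first, assign the remainder provisionally to the interneurons, and leave inseparable bundles unassigned. Confirm the branches and their endings with an independent, narrower line.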